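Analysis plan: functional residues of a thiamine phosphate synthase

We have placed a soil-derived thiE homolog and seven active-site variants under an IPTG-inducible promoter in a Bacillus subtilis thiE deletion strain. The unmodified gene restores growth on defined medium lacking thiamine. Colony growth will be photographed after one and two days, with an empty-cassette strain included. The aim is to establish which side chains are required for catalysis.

The primary endpoint will be thiamine-free growth at the lowest expression that supports the wild type. We will test IPTG upward from zero and fix the first level at which the wild type grows well while the empty cassette does not. Full induction is unsuitable because vitamins are needed in traces, which an abundant but badly damaged enzyme may still provide.

Washed cells will be plated at that level, at full induction, and with thiamine as a viability control. Variants failing the primary endpoint will be classed as catalytic candidates. Rescue by full induction will be recorded as severe impairment and will not remove a variant from that class. Variants matching the wild type at minimal expression probably retain their catalytic residues. If all grow without IPTG, we will move to a weaker promoter and revalidate the wild type before excluding anything.

We do not know whether this synthase retains activity without a catalytic residue. Purified candidates will therefore be checked for stability and compared with the wild type over an enzyme dilution series.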